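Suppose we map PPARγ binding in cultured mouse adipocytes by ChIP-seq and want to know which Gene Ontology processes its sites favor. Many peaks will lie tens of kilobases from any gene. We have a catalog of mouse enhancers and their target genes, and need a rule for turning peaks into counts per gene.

Peaks arise wherever the factor binds, whereas links exist only where someone detected them. Requiring a link therefore discards peaks that may matter. So use links first, keep enhancer boundaries unchanged, and give leftovers to the nearest start site.

In human cell lines with Poly-Enrich, maps significantly outperform nearest-gene assignment only with that fallback, and padding enhancers to 1 kb harms far more often than it helps. For mice this is unproven, so score links alone, links plus fallback, links plus shuffled fallback, and nearest-gene assignment against known functions. Keep the fallback if it wins.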